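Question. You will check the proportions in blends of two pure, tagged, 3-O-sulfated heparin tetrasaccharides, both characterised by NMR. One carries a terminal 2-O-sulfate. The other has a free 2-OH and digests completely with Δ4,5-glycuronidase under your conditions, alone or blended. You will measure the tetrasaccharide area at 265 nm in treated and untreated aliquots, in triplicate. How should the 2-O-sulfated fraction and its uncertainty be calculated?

Model answer. The calculation treats failure to react as evidence of structure. This misleads when some molecules lack a further property that the reaction needs. In heparin digests, many 3-O-sulfated tetrasaccharides resist glycuronidase despite a free 2-OH, so unknown peaks require Δ4,5 2-O-sulfatase and a spectral check.

For that bias to arise, the sample must contain a resistant free-2-OH compound. These blends contain none, since their only free-2-OH component digests completely. Everything remaining is therefore the sulfated component.

Divide the treated area by the untreated area for each independent digestion, allowing for any dilution. Report the mean of the three ratios and their standard deviation.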